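Material that has been propagated for years acquires defects of its own, which are easily mistaken for findings. In some sublines of fly S2 cells, two clock proteins reach the nucleus late and incompletely. The delay invites a circadian explanation, although it probably owes much to a shortage of the importin that carries them in.

Virus stocks likewise collect mutations as they are purified and passaged. A mutant and its supposedly matched control may then differ at many unexamined sites, any of which could produce the effect ascribed to the engineered gene. In both fields, an interesting explanation is ready to hand, so the stock escapes scrutiny.

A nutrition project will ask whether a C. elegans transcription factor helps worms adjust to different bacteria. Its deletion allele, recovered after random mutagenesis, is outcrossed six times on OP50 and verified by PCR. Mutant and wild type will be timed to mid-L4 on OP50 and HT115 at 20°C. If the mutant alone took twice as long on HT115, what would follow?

The inference rests on one stock, examined at one locus, so any other fault in it would be assigned to that locus. The growth delay is as inviting as the lag in the fly cells, and the PCR sees as little as a check of the viral target gene. Outcrossing helps, but closely linked mutations usually survive six rounds. The project could announce a dietary regulator that has no such role.

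A background mutation in the copper importer chca-1 gives exactly this result, with near-normal growth on OP50 and severe delay on HT115 in the absence of RNAi. Compare several outcrossed lines with an independent CRISPR null on pure HT115, using bleached eggs because 1% OP50 can disguise an affected line. If the new null grows normally, suspect the background. Rescue by 10 µM copper chloride would suggest copper deficiency without identifying the gene. Claim a role for the transcription factor only if independent alleles share the delay and its own gene rescues them.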